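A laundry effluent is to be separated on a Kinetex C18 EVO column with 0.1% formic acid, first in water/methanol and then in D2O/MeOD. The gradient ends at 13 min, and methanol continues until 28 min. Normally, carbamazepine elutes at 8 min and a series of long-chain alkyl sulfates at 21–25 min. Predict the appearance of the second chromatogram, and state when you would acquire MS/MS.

Model answer. The solvent is being changed for analytes in two different regimes, some eluting while the composition climbs and others while it stays fixed. Retention generally transfers well in the first regime but can change greatly in the second. Steep gradients probably hide differences between solvents, though the mechanism is unknown.

Carbamazepine elutes on the climb and should stay within a few tenths of a minute of its usual time. The alkyl sulfates elute in the hold, so assuming the same of them risks recording empty baseline and reporting them as lost. The direction of their shift has to be known from observation, since arguments from pKa can get it backwards.

In deuterated eluent, surfactants with a polar head and a long apolar tail can leave this column up to about 10 min early. Expect the sulfates as a cluster of sharper, possibly taller peaks at roughly 12–16 min. Acquire carbamazepine at 8 ± 0.4 min, but acquire and match the sulfates from 11 min, before the gradient finishes, to beyond 25 min. Narrow that window only after running late surfactant standards in both eluents.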